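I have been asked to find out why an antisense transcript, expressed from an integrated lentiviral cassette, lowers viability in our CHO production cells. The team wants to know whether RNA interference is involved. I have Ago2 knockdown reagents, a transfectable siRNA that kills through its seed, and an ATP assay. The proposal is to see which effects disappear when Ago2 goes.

If knockdown relieves the transcript's effect, I have evidence for RNAi. The harder outcome is that only the siRNA stops working. In human colon cancer cells, Ago2 loss protects against transfected siRNAs yet leaves expressed shRNAs toxic. Labs get differing results, and mine are hamster cells, so I will treat that split as possible and check for it on the same plate.

What I am missing is something known to act by RNAi that reaches the cells as my transcript does. I will put the siRNA's guide into a hairpin in our lentiviral backbone and make seed-mutant versions of both forms. These go into control and Ago2-depleted cells beside the transcript and empty vector. I will blot for Ago2 and normalize each ATP reading to its matching negative control.

I will look at the hairpin first. Should it keep killing through its seed, I will tell the team that this knockdown cannot exclude RNAi. Only if the hairpin is rescued will I present an unrescued transcript as evidence for another mechanism.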